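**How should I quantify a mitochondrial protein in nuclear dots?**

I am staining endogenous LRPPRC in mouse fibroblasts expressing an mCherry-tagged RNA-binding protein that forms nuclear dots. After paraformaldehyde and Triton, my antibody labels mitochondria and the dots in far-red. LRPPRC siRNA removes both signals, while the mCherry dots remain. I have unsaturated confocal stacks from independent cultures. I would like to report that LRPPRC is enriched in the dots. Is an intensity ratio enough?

The standard approach is to compare antibody intensity in the dots with nearby nucleoplasm, and its weakness is that a negative can mislead. An antibody may stain mitochondria well yet miss the same protein within nuclear puncta, even where an antibody against the marker gets in. Evidence on how often this occurs is sparse. Someone claiming absence would need to test their antibody on puncta containing a fluorescent fusion of the target, removing its mitochondrial targeting sequence if necessary.

Your dots already stain, however, and knockdown removes that staining while leaving the structures intact. Your antibody therefore detects its target there. You need no fusion, and can go ahead with the ratio.

1. Outline dots in the mCherry channel, using one rule for all samples, so that LRPPRC brightness does not influence which ones you choose.
2. Place a nucleoplasmic reference region near each dot in the same optical section. Avoid nucleoli, other dots and the nuclear edge, where mitochondrial light can intrude.
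3. Measure mean far-red intensity in both regions and in a cell-free background area.
4. Calculate (dot − background) / (nucleoplasm − background). Values above one indicate enrichment.
5. Average within each cell and then within each independent culture, and show the variation between cultures.
6. Present control and knockdown images with identical acquisition and display settings. Compare their background-subtracted dot intensities directly, since ratios become unstable when nucleoplasmic signal approaches zero. Include your ordinary secondary-only and single-colour controls.

If the ratios are consistently above one, report that endogenous LRPPRC is enriched in these dots in cells expressing your tagged protein, and cite the knockdown as evidence of specificity. Keep the claim to localisation, because two proteins can share a nuclear body without binding each other.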